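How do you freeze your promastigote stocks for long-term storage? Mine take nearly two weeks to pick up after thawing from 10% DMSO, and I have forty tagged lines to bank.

Your 10% DMSO is within the usual range, so I'd suspect culture age, cooling rate or thawing. Good stocks recover in a few days.

1. Harvest mid-log cells and resuspend at 20 to 50 million/ml in medium with 20% serum and 5 to 7.5% DMSO.
2. Promptly put 1 ml aliquots in a slow-cooling container at minus 80 °C overnight, then move them to liquid nitrogen.
3. Thaw quickly, dilute tenfold, and spin gently to remove the DMSO.
4. Resuspend in just 5 ml of medium with 20% serum, since sparse cultures lag. Add selection drugs once they're dividing.

Test-thaw one line before banking all forty, trying 10% glycerol alongside as a fallback. Freeze at least three vials per line, and keep each culture going until a vial has recovered.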